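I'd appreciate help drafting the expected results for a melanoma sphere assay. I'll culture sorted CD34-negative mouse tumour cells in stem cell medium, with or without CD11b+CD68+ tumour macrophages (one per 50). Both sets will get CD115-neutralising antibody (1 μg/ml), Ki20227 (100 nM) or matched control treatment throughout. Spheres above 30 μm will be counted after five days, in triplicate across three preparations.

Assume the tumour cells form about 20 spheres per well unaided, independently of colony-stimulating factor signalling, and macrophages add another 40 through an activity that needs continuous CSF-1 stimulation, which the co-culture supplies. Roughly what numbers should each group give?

Expect roughly these numbers of spheres per well.

| Treatment | Tumour cells alone | With macrophages |
|---|---|---|
| Matched control | 20 | 60 |
| CD115 antibody | 20 | 20 |
| Ki20227 | 20 | 20 |

Both agents block signalling through CD115, the CSF-1 receptor. Because the macrophage activity needs continuous stimulation, effective blockade throughout should remove essentially all 40 extra spheres.

Could the antibody act directly on CD115 on the tumour cells? Their baseline sphere formation is independent of this pathway, so even if they carry the receptor, those 20 spheres should remain, and your treated tumour-only wells would reveal any direct effect. You can therefore predict a threefold increase with macrophages, returning to about baseline with either inhibitor.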